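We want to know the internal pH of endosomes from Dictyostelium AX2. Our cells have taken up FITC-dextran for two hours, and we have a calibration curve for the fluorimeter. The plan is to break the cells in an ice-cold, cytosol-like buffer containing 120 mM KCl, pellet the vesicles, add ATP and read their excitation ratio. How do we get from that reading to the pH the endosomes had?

The ratio reports whatever acidity survives isolation:

Measured pH = original pH + rise during isolation − recovery with ATP.

On ice without ATP, the pump cannot replace escaping protons, which probably exchange for external cations. Above roughly 25 mM monovalent ions, vesicles can therefore alkalinize, and they may also clump. Since recovery may be negligible, you must minimize the rise. From lysis onward, replace KCl with 210 mM sucrose in low-salt 20 mM HEPES, adjusted to pH 7.3 with Tris. Laboratories disagree about this sensitivity, so compare pH and clumping in both buffers.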